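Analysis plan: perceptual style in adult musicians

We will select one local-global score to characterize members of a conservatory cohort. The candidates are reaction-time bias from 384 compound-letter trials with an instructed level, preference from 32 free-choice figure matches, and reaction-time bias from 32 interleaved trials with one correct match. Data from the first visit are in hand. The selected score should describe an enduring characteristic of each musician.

Selection will rest on a second visit one week later. Choosing by split-half could reverse the correct order, because a passing state can make a score consistent within a visit without making it last.

We expect directed-letter bias to retest around 0.3-0.4 despite its length. We provisionally favor matching, for which we expect 0.6-0.7. Evidence for its reaction-time score is limited, so our second visit will test that forecast.

1. We will average choices as global (+1) or local (−1), and score speed as median correct local minus global reaction time. Letter accuracy below 0.6 in any level-by-congruence cell will be flagged for possible wrong-level responding.
2. For each visit, we will convert split-half h to R = 2h/(1+h).
3. We will correlate visits, estimate stability as retest/√(R₁ × R₂), and bootstrap participants for intervals.

High split-half with low retest will suggest state effects. A low matching split-half will not be treated as a ceiling, even corrected, because each median rests on at most eight trials. If retest equals or exceeds it, we will add trials before considering rejection.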